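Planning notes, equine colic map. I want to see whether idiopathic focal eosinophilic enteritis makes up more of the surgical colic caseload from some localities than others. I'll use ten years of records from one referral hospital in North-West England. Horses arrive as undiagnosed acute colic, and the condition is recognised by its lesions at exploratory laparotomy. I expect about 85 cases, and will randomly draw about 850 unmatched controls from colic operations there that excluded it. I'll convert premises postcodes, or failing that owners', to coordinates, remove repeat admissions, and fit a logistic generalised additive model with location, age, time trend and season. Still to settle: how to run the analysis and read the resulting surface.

The question concerns the condition's share of surgical colic, so other colic operations at the same hospital are the appropriate controls. Sampling them randomly changes the model's intercept but preserves the odds ratios between localities.

Referral certainly declines with distance, which could in principle produce a pattern centred on the hospital. To create a twofold contrast, however, distance would have to alter the chance of reaching surgery twofold for cases relative to controls. Both arrive as undiagnosed acute colic and both need surgery, so referral cannot depend on the diagnosis. Differences in urgency might shift the mix slightly on long journeys, but most of the distance effect should cancel.

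Owners' postcodes will misplace some horses. Most are probably kept fairly near home, relative to the broad scale that 85 cases can resolve, and the error should be similar in both groups. Mild blurring is more likely than a false hotspot, and a refit using premises postcodes alone would check this.

The analysis can proceed as planned. Fit case status with a binomial logit model containing a two-dimensional smooth of projected eastings and northings, low-complexity terms for age and date, and a cyclic term for season, choosing smoothness by REML. Test the overall location term first, for example by comparing its deviance improvement with that in datasets simulated from the model without location. Then map adjusted odds ratios against the study-wide average, with uncertainty, masking areas with few operations and treating pointwise contours as exploratory. A supported high area means that the condition makes up more of this hospital's surgical colic from that locality, at comparable age, date and season. It does not measure incidence per resident horse, and a flat surface would not exclude small or weak clusters.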